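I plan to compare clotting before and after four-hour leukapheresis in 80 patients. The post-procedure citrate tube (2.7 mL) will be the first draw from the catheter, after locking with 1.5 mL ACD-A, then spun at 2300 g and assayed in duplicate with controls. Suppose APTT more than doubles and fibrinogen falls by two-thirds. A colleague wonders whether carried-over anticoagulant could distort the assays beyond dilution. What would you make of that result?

I would read that as contamination by the lock solution, and I wouldn't attribute it to the patients' clotting. Dilution could explain the whole fibrinogen fall, and the extra citrate would prolong the APTT well beyond dilution alone.

Let me work through the volumes. With no discard, up to 1.5 mL of the 2.7 mL drawn is ACD-A, leaving 1.2 mL of blood. At a haematocrit of around 40%, that gives roughly 0.7 mL of plasma in 2.5 mL of fluid, counting the tube's own 0.3 mL of citrate. A proper sample has about 1.6 mL in 1.9 mL. So the plasma is at about a third of its usual strength, which matches your fibrinogen result.

Would the citrate matter on top of that? ACD-A contains about 113 mM total citrate, so the sample could reach roughly 80 mM, against the usual 17 mM or so. The APTT typically adds one plasma volume of 25 mM calcium chloride, which cannot overcome that much chelation. ACD-A is also acidic, at about pH 5, which slows clotting further. Some samples might never clot. A Clauss fibrinogen should be much less affected, because it dilutes the plasma in buffer and adds excess thrombin.

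Could leukapheresis itself do this? Some dilution and modest losses are plausible, but most plasma is returned and infused citrate is rapidly metabolised, so I wouldn't expect changes this large. Duplicates and assay controls won't help, since the fault is already in the tube, and all 80 patients would share the bias.

I'd take both samples from a peripheral vein, or both from the catheter after a saline flush and a discard of about 5–10 mL, before locking. Any samples already drawn through the lock can't be rescued with a dilution factor.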